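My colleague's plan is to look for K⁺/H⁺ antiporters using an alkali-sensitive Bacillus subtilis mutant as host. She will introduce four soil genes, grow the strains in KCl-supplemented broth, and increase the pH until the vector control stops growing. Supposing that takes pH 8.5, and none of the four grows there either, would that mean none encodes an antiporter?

Raising the pH until the control fails can stop real positives too, so that result wouldn't exclude antiport. In E. coli KNabc, added KCl lets negatives grow at pH 8.0, whereas omitting it separates them cleanly from the antiporters RDD and UmpAB. In Bacillus, this needs checking. First try pH 8.0 without added KCl, reading empty vector, a known K⁺ carrier and a sodium-only antiporter at 24 hours. Try adjusting pH or KCl if necessary. Screen once only the K⁺ carrier grows, and confirm hits with a transport assay.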